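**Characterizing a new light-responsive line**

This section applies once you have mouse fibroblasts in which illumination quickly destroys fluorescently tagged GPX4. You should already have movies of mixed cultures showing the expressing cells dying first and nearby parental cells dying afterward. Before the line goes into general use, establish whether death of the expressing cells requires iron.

1. Use 100 µM 2,2′-bipyridyl, diluted 1:1000 from 100 mM in DMSO, with a 0.1% DMSO control. It reaches intracellular iron. Poorly permeant deferoxamine can stop spread yet miss the expressing cells, and hours of preloading will not compensate.
2. Start treatment about 30–60 minutes before illumination and maintain it, so that chelation precedes GPX4 loss.
3. Keep a treated well dark to detect toxicity. Cut the dose or duration if necessary.
4. Record which cells fluoresce before exposure, because their tag will vanish.
5. Compare areas under the percent-death curves separately for expressing and parental cells. Pooling disguises blocked spread as partial rescue. Protection of expressing cells supports iron dependence.
6. Corroborate with 3–5 µM ferrostatin-1 given before light, since bipyridyl is not specific to iron.
7. Check that GPX4 still disappears under chelation, and illuminate a degron-free control, to exclude a failed trigger and phototoxicity.
8. Run 100 µM deferoxamine separately to test spread. This guidance has a small evidence base and other groups' results vary, so verify it for each line.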